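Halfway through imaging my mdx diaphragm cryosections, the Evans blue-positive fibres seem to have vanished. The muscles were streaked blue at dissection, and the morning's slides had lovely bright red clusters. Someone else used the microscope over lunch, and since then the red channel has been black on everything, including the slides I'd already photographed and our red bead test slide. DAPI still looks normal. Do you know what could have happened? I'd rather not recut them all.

Your sections are almost certainly fine, so don't recut. With the beads black too and DAPI normal, something has changed in the microscope's red channel.

Put the beads on and reload the acquisition settings from one of this morning's images. Check that the right filter cube (Texas Red, Cy5 or whichever you used) is fully seated, and that its LED or laser is on with the shutter open.

On a widefield microscope, try the eyepieces. Visible beads point to exposure, display range or camera routing, while darkness points to the illumination or filter. On a confocal, check the laser, detector gain and emission window.

If it stays black, ask the lunchtime user or facility manager what changed. Meanwhile, keep the slides cold and dark, or finish on another microscope.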